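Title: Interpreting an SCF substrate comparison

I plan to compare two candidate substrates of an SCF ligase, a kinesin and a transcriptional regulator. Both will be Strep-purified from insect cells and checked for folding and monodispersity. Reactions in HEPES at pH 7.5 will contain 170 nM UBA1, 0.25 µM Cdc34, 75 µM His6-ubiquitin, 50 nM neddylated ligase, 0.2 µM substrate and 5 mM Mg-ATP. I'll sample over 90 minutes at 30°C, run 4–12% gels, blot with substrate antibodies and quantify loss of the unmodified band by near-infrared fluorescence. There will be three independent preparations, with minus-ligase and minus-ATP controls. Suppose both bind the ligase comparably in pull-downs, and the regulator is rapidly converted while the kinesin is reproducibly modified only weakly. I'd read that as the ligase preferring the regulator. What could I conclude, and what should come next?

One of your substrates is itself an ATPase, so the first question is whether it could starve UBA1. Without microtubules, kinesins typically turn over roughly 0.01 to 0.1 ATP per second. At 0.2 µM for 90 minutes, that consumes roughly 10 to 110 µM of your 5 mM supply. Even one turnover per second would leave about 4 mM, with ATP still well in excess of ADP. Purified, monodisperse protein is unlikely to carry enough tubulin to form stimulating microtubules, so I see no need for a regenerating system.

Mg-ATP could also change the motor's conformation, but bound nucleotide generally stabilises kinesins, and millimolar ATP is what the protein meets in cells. Could the His6 tag on ubiquitin affect the two substrates differently? Each presents its own surface, so it might, but only experimental results tell us that it can. His6-ubiquitin sometimes sharply reduces modification of one substrate and spares another, although the evidence is sparse and the cause unsettled.

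If that happened here, you would see the regulator vanish, the kinesin persist, clean negative controls and agreement across three preparations. You would call that ligase preference and perhaps abandon a good substrate, having reproduced a reagent artefact three times.

I would draw no ranking yet. Run both substrates with tagged and untagged ubiquitin side by side at 75 µM, changing nothing else, and rank them by their initial rates with untagged ubiquitin.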